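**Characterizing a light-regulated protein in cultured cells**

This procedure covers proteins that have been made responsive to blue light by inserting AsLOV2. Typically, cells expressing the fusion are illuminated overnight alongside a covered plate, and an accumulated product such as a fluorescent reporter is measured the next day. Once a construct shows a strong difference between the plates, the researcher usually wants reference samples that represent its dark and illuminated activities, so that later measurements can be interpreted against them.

1. Start with Q513L (full-length phototropin numbering) for the dark reference. It interferes with the glutamine that transmits flavin changes to the Jα helix, and it can eliminate an overnight response that survives removal of Cys450.
2. Treat the traditional "locked" mutants as potentially switchable. Where wild type changes over a hundredfold, C450V and I532E/A536E may each change some 20-fold in the same direction, with lower dark activity. Flavin photoreduction may explain the former, and incomplete mimicry of the lit state the latter. C450A is not an established remedy. If you include these mutants, retain the full wild-type detection range.
3. Set up each mutant, the parent and the protein without AsLOV2 in both light and darkness. Use the real intensity and duration, because long exposures may magnify weak signaling that a brief test would miss.
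4. Measure the cellular output you intend to use. Purified-protein assays can greatly understate the change seen in cells.
5. Measure plain cells for autofluorescence, then work out (dark − background)/(light − background). Otherwise, background pulls the ratio toward one.
6. Approve a dark reference only when the ratio is close to one and its output is close to the dark parent's. The second condition excludes proteins that have simply stopped working.
7. Consult the insert-free sample whenever a mutant responds. If that sample is steady, leftover switching is more likely than light damage.
8. For lit-state measurements taken minutes after the lamp goes off, pre-illuminate V416L, which needs over an hour to recover. Confirm beforehand that it reaches the lit-state output in cells.

This guidance rests on limited evidence, and results elsewhere are mixed. Cysteine mutants may be adequate in short assays, and Q513L may fail in some fusions, so carry out steps 3 to 7 for every new construct.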